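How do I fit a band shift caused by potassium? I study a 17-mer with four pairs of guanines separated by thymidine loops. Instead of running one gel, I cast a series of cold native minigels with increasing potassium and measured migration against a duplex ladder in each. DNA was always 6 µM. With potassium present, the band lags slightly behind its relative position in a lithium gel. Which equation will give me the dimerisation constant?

A two-tetrad quadruplex made from one strand can migrate more slowly than that strand does unfolded, purely because of how its loops run. Potassium promotes both folding and association, so your series cannot tell them apart. Establish that there is a dimer before fitting one.

Equilibrate samples cold for about two weeks. At 6 µM, follow absorbance at 295 nm up and down in temperature at 0.2°C per minute. A gap between the curves suggests association, although overlap does not exclude it.

Then examine the imino protons by NMR. Eight peaks, several beyond 12.0 ppm and all vanishing at once in D2O, indicate a two-tetrad monomer. Multimers resonate mainly below 11.7 ppm and retain some signal overnight. Eight peaks alone could also be a symmetric dimer.

If you find a mixture, lower DNA and potassium tenfold in separate samples. Monomer peaks will grow relative to the rest. The dimer-to-monomer ratio equals the association constant times free monomer concentration, so finding dimers at several hundred micromolar does not identify your 6 µM band.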